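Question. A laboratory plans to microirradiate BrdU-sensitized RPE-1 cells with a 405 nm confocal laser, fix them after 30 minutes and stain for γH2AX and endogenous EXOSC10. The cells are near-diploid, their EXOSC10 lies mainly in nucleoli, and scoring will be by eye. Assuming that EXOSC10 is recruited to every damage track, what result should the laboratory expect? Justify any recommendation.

Model answer. The assay asks an observer to detect a minor population of molecules next to a much larger, concentrated one. Under those conditions, being present and being visible are different things. The reservoir commands the image and probably restricts the number of molecules able to relocate, so some real events fall below the threshold for scoring.

The reservoir here is nucleolar EXOSC10. The likely result is clear γH2AX tracks, many apparently lacking EXOSC10, which would wrongly suggest that only some lesions attract it. Such underestimation occurs in HeLa cells at 365 nm, but remains a prediction for this line and laser.

To test it, the laboratory should compare untreated cells with cells whose EXOSC10 has been dispersed into the nucleoplasm. The starting condition is 40 nM actinomycin D for one hour before irradiation, titrated to the lowest dose that redistributes the protein, with a drug-only control for γH2AX. If nucleolar concentration is the obstacle, more tracks should score positive. The dose must remain selective for RNA polymerase I, as polymerase II inhibition impairs recruitment, so continued nucleoplasmic transcription should be verified by ethynyl uridine labelling.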